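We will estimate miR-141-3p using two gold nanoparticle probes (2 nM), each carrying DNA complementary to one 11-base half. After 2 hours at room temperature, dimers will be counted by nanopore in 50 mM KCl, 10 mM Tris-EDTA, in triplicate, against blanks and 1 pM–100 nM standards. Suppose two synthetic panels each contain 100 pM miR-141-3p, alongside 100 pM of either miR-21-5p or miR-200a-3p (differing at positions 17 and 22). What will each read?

The main question is whether miR-200a-3p can also bridge your probes. It shares positions 1–11, so it will bind the first probe normally, but a dimer needs both halves to hold. Position 17 falls in the middle of the second 11-base duplex, where a mismatch is most damaging, and position 22 removes its terminal pair. Together they should cost roughly 4–6 kcal/mol, weakening binding about a thousandfold or more. In this low salt, that moves the half from roughly nanomolar affinity to micromolar or worse, against nanomolar probes. To add even 10% to your reading, it would have to bridge a tenth as well as the target, which is unlikely. With so little RNA per particle, multiple weak bridges will rarely reinforce one another.

Competition for the shared probe is also small. The two RNAs total 0.2 nM against 2 nM particles, at least a tenfold excess of sites. At a rough association rate of 10^5–10^6 per molar per second, capture takes about ten minutes to an hour or so, and identically timed standards account for incomplete assembly.

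Both panels should therefore read about 100 pM. The unrelated miR-21-5p should add nothing, and any contribution from miR-200a-3p should lie within counting scatter.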